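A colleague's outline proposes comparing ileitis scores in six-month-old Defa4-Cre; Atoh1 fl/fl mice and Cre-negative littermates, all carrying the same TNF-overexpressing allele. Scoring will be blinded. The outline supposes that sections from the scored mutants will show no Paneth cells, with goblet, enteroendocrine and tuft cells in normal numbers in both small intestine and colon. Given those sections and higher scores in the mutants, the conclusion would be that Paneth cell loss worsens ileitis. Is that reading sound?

Yes, it is. Attributing a result to Paneth cells goes wrong in this cross when the loss has extended, with age, to the other secretory cells of the small intestine, leaving colonic specification intact. That is something to plan for from roughly five months onward. Here, however, the conclusion rests on goblet, enteroendocrine and tuft cells being present in normal numbers in the small intestines of the very animals being scored. Whatever drives the broader loss, mice with those sections are a valid Paneth ablation model, and what might have happened to them later has no bearing on the result.

The work can go ahead in the ordinary way.

1. Keep the Cre-negative littermates with the same TNF genotype as the comparison group. The ileitis itself depletes Paneth cells, so these animals provide the right baseline.

2. Collect both groups at six months, taking the same length of terminal ileum and the same colonic segment from every mouse. Fix and process the groups together.

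3. Code the slides, stain with hematoxylin and eosin, and score inflammation on a scale chosen in advance.

4. Record the cell counts that the outline already describes, using lysozyme for Paneth cells, Alcian blue/PAS for goblet cells, and markers such as chromogranin A and DCLK1 for enteroendocrine and tuft cells.

5. Decode the slides and compare the scores, treating each mouse as one observation and accounting for sex and cage as usual.

6. Present the counts beside the scores and state the age of the animals, so that readers can see which cells were absent when disease was measured.

The outline needs no redesign. With the sections and scores it supposes, state that Paneth cell loss worsens ileitis in this model.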